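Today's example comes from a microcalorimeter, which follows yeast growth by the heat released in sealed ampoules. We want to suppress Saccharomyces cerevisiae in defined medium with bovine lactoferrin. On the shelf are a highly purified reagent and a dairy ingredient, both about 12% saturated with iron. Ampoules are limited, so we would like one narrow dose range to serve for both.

One narrow range could miss an endpoint entirely. Matching empty iron sites leaves fragments uncounted, and these probably supply much of the potency. Intact protein can be roughly sixteenfold weaker than fragment-rich powder, even after iron removal. Few products underpin that estimate, so check yours. Run SDS-PAGE at 2 and 100 μg per lane to expose fragments. Then record heat curves for untreated, iron-depleted and iron-loaded portions of each, remeasuring protein and dosing up to 1,024 μg/ml. Differences within a product show iron's effect, while differences between depleted products show the source's.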